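Staining circulating lung cancer cells for the protein DLL3 is meant to show whether the drug tarlatamab has a target. But some stains recognise the protein's inner tail, while the drug binds outside. Cells can test negative although the tumour responds, possibly because splicing has changed the tail.

Now take detergent agarose gels, used to compare protein aggregates. They preserve only detergent-resistant material and separate small assemblies poorly, so two preparations with very different small assemblies can look alike. The mechanisms differ, but each method sees some forms of its target and invites conclusions about all of them.

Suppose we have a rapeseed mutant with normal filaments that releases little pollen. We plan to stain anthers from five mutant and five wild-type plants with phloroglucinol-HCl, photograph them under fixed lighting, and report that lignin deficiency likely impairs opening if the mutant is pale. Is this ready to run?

Once again a partial view is being taken for the whole, and whatever falls outside it will seem absent. Lignin corresponds to DLL3, and its coniferaldehyde residues, which give most of the colour, to the tail. We could call a lignified wall deficient, then blame it for trapping pollen.

So the plan needs more. In Arabidopsis, nearly unstained anthers can keep their lignin autofluorescence, probably because composition has changed, and open on time while their pollen aborts. We don't know how often, or whether rapeseed does likewise. Compare autofluorescence in cleared anthers, exciting at 405 nm. Since our claim concerns function, a second detector won't be enough. Section anthers through the time of opening, and Alexander-stain intact ones to distinguish full purple grains from green husks. Withhold even "likely" unless you find closed or late-opening anthers holding pollen.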